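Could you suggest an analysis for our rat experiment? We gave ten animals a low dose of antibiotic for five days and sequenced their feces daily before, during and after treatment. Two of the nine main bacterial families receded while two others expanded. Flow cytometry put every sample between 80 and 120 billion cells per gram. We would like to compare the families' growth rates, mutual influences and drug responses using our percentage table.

Go ahead with standard relative Lotka-Volterra modeling. Pick a stable family found in every sample as denominator, then ridge-regress daily log-ratio changes on the previous day's proportions and dosing status. Intercepts estimate growth, proportion slopes estimate interactions, and dosing slopes estimate drug responses, all against that family.

Antibiotics sometimes crash bacterial load, pushing Var(total/mean total) toward 1 or beyond. Growth estimates then become untrustworthy first, while interactions and especially drug effects fare better. Your cytometry limits that variance to roughly 0.04, so load gives you no reason to withhold the growth comparison.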